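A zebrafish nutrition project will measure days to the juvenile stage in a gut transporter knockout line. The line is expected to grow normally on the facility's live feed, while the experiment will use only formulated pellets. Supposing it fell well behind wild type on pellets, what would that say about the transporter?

Most people would first regenotype, but that checks one locus. Growth reflects every locus acting on a given diet, so pellets could expose either the knockout or another mutation. In *C. elegans*, RB2355's severe delay on HT115 food, nearly absent on OP50, comes from *chca-1* rather than its listed *lev-1* deletion. In fish, that is a possibility to test.

It follows that you must vary background while fixing food. Raise wild type, the line, genotyped outcrossed fish and an independent null on pellets alone. Blame the transporter if both alleles lag and a wild-type copy restores growth.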